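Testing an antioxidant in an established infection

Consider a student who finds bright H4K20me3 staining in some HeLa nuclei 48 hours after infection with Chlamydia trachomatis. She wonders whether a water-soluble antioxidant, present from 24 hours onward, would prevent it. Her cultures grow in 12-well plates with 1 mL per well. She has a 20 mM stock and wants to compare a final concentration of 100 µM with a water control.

She should mix 5 µL of stock, or water, into 100 µL withdrawn from each dosed well, then return the mixture. Other infected wells should remain untouched.

The familiar alternative, exchanging all the medium, introduces a second treatment, because feeding at 24 hours partly prevents the very staining she is studying. Her water control would still be fair, yet the antioxidant would have a smaller response to act on. Only untouched wells expose such a loss. They also let her confirm that the small addition preserves the staining, which is expected but not established.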